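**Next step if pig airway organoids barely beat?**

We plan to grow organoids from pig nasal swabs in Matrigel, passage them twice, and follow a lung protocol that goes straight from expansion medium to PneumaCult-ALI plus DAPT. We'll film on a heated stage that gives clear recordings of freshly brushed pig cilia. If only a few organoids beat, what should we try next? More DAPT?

**Best answer**

Your imaging is unlikely to be the trouble, as it already picks up fresh cilia.

I'd look at what the protocol takes for granted. A method developed on another tissue may omit a preparatory step simply because that tissue never needed it, and stronger induction may not make up for the omission. Lung organoids already have a cavity for their inward-facing cilia. Human nasal swab organoids often don't, and solid ones can develop very little beating, probably because there's no room. In pigs that is only a suspicion, but you could waste weeks adjusting DAPT or discard a usable line.

Inspect them after expansion. If they're solid, try opening the lumens before differentiating. Use Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and pen/strep for four days, refreshing halfway, with no growth factors or inhibitors. Look for more and larger cavities, then give complete PneumaCult-ALI plus 10 µM DAPT. Human cultures can beat densely 6–10 days later, though results vary between labs, so run a direct switch alongside and score every organoid.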